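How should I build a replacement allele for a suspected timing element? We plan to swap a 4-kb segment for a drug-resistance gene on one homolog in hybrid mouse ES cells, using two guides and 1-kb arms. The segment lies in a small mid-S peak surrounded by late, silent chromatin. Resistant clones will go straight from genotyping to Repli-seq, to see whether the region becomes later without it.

Your deletion is also an insertion. Whenever something is removed by putting a working part in its place, the substitute may supply some of the lost function, so the removal seems harmless.

Here, losing the segment might delay replication while the marker advances it, probably by way of transcriptional elongation. The peak could survive, and you would call a necessary element dispensable.

Which promoter you use matters. In mouse ES cells, a short marker under mouse PGK can pull a late locus earlier, whereas human PGK has no detectable effect there. Only one locus supports that contrast directly, but human PGK rarely alters timing elsewhere.

Build with human PGK, confirmed by sequence, driving a terminated transcript of about 2 kb that does not point into a long gene. Flank it with loxP sites. In biological replicates, compute log2(early/late) in 50-kb bins, take edited allele minus homolog, and subtract the parental difference. To validate the cassette at your site, excise it from a subclone and measure again. The two should agree, and if they don't, report the excised allele.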